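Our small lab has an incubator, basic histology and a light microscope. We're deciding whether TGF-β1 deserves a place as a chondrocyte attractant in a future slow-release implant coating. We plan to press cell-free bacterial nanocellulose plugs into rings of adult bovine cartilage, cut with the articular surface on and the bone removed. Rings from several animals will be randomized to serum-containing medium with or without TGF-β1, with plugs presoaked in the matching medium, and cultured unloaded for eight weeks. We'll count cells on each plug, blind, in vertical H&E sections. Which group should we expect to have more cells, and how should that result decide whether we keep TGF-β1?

To expect more cells with TGF-β1, we need chondrocytes to escape their matrix, follow a signal towards the plug, and stay there. Randomization across animals and blind counting cover donor variation and scoring bias, and removing the bone excludes marrow cells. Nanocellulose is generally too finely meshed for much invasion, so we will mostly count surface cells, but that applies to both groups.

Do we have a directional signal? The plug is soaked in the same medium that bathes the ring, so any initial gradient towards it should fade early in the eight weeks. We are mainly testing what prolonged TGF-β1 exposure does to cartilage.

That makes escape the crucial step. Adult chondrocytes are enclosed in dense matrix and emerge mainly from cut edges and the superficial zone as that matrix loosens. In serum-containing controls, we can expect gradual proteoglycan loss and outgrowth, with serum already supporting migration and division. TGF-β1 promotes matrix synthesis and protease inhibitors, so it may preserve the very barrier that cells must cross. Treated rings could then look healthier while releasing fewer cells, though results on this differ between labs. It could also stimulate proliferation of superficial cells that do escape, raising the count without attracting anything. Which effect dominates is a judgement, but escape has to come first, and endpoint H&E counts cannot separate these processes.

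We should therefore tentatively expect more cells on the control plugs, and let neither outcome decide whether TGF-β1 is an attractant. Dropping it after a low count risks discarding a factor that would work when released locally, while keeping it after a high count risks mistaking growth for recruitment. Before spending eight weeks, we should run a short transwell assay with isolated chondrocytes, comparing TGF-β1 below the membrane, on both sides and absent, which we can read with our light microscope. We keep it as a candidate attractant only if the gradient beats both controls.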